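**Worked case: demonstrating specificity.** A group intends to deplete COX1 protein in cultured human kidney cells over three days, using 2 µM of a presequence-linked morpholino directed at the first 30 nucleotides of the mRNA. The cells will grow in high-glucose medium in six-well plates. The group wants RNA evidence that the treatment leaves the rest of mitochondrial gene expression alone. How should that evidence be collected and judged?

Any specificity test needs a prediction of what a clean result looks like. For an agent that merely obstructs a message, the tempting prediction is that no RNA changes. But a message's abundance can be tied to its use, so an accurate intervention may fail that test.

Here the obstructed message, COX1 mRNA, can fall early and steeply while its neighbors hold for about 48 hours. By 72 hours they too may dip slightly. A single harvest on day three could thus make a selective reagent look broadly harmful. The tie to translation is unproven, and ribosome inhibitors give different answers in different laboratories, so the group must establish the pattern in its own cells.

It should collect RNA at about 4, 24, 48 and 72 hours, and judge specificity within the first 48. COX1 fold change should be calculated as 2^(−ΔΔCt) against both a nuclear reference and several untargeted mitochondrial transcripts. Parallel wells should supply mitochondrial DNA copy number and labeling of new proteins under emetine. If only COX1 synthesis drops, and the DNA and other transcripts hold, a fall in COX1 mRNA against both references should be accepted as selective.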